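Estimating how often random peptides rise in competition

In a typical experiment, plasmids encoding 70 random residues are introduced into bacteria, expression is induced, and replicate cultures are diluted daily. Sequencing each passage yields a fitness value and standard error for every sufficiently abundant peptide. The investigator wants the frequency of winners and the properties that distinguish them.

Cluster the peptides by similarity before counting anything. Distinct sequences may be close kin that satisfy read thresholds in all replicates, and one family can occupy a fifth of the table, skewing rates and exaggerating certainty. Redundancy must be measured for each library.

Apply single linkage to pairwise mismatch counts, choosing a cutoff around which the groups remain unchanged. Represent each family by its member with the smallest standard error. With k significantly rising representatives among n families, report k/n and its binomial interval. In regressions, treat family as a random effect.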